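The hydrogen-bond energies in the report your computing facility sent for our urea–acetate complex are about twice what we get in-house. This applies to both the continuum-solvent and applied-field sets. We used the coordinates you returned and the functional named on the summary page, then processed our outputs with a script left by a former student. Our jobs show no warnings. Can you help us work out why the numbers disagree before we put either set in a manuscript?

My best bet is that your script reports energy per hydrogen bond, while our report gives the total. Urea normally binds acetate through two hydrogen bonds, so dividing by two would be a natural choice and would affect both sets equally. I would need to see the script to confirm it.

The quickest test is to work one case by hand. Take the final electronic energies from your raw outputs, subtract urea and acetate from the complex, and multiply the difference in hartrees by 2625.5 for kJ/mol. If that matches the report, your calculations are fine and only need reprocessing. Search the script for a division by two, a factor of 0.5 or a bond count. Also look for 1312.75, 313.75 or 13.606, since these rydberg conversion factors would halve an energy supplied in hartrees.

If the hand calculation matches your script, the next suspect is the energy definition, especially if the ratio varies between cases. Fragments frozen at their geometry in the complex give stronger binding than relaxed ones, and counterpoise correction weakens it. Check also that the fragments were run in the same solvent or field as the complex. Because acetate is charged, its energy in a field depends on the origin, so keep the original coordinates and disable recentering and reorientation.

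After that, compare settings beyond the functional, particularly the basis set, dispersion correction and solvent model. Acetate needs diffuse functions, and a small basis without them can overbind substantially. If the gap remains, ask us for the full inputs and outputs for one case and compare all three energies, then repeat without solvent or field to isolate the difference.

For the manuscript, report the total interaction energy and state the fragment geometries and counterpoise treatment. Label any halved value as an average per contact, since it includes the overall ion-dipole attraction and a field can make the two bonds unequal.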